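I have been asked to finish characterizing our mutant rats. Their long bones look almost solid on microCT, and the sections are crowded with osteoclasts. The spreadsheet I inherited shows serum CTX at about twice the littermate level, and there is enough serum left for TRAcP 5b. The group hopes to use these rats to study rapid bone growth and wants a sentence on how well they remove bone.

I can't write that sentence from serum. CTX can run high even when osteoclasts barely resorb, probably because there are so many of them. Dividing by TRAcP 5b is unsafe, since the same fault could impair TRAP secretion.

With the marrow filled in, I'll grow osteoclasts from the spleens of both mutants and littermates on bone slices. For each rat, I'll divide resorbed area by the osteoclast count in parallel wells. If osteoclasts form but the mutant/wild-type ratio's confidence interval falls below a margin preset from wild-type variability, I'll report defective resorption.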